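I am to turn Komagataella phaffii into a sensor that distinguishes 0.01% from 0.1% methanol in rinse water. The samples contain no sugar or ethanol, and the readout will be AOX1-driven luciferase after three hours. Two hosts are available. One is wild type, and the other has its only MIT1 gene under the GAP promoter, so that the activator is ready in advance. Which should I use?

The obvious worry is that another carbon source will repress the reporter, but these samples contain neither sugar nor ethanol.

I am less sure about giving a fixed supply to a regulator that normally responds to the signal. When a cell makes more of a regulator on demand, that increase is part of the response. A promoter that ignores the signal can provide a head start and still deliver too little later.

Here, native MIT1 expression climbs sharply on methanol, whereas GAP-driven supply can fall. The second host might lead at one hour and trail by my reading at three. I would get a dimmer sensor with an altered concentration response, and might waste weeks blaming the luciferase.

So I'll use the wild type. One GAP-driven copy does not adequately replace induced MIT1: it gives lower AOX1 and DAS transcripts, slower growth on methanol and delayed formaldehyde clearance. A second copy repairs growth but not the response to concentration, which is the property a sensor needs.

If we ever want the GAP design for a simple yes-or-no detector, I'll compare one and two verified copies with the induced wild type, sampling transcripts before methanol and hourly for four hours, and following formaldehyde alongside growth. For this job, I'll leave the native promoter in place and calibrate at three hours in 0, 0.01, 0.1 and 1% methanol, expecting expression to peak near 0.1%.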